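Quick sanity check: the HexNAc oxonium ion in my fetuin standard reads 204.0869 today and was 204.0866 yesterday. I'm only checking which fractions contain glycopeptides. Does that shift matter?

No, that shift doesn't matter. It is 0.0003 m/z, or about 1.5 ppm, which is normal day-to-day variation on a high-resolution instrument. Both readings agree well with the theoretical value of 204.0867.

Extract 204.0867 from the MS2 scans with a 10 to 20 ppm tolerance, and keep the fractions where it rises clearly above the blank and coincides with 366.1395 (HexHexNAc). There is no need to recalibrate for this.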